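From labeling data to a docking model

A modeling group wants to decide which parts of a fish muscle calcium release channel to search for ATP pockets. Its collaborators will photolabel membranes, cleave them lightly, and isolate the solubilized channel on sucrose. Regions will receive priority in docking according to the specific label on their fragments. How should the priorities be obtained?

A model inherits the omissions of its data. Measuring only the channel peak confuses how strongly a fragment was labeled with how well it stayed attached. In rabbit skeletal RyR1, most of one heavily labeled membrane fragment remains higher in the gradient, although the nicked channel sediments as usual. A similar loss from the fish protein could remove a good candidate from the search.

The biochemists should therefore withhold a portion of digest from centrifugation and collect the entire gradient, including the pellet. One gel, proportionally loaded with input, peak, remaining fractions and pellet, reveals what the peak lacks. Parallel samples labeled in excess ATP show which signals are competable.

Any depleted band is then tracked through the separate fractions and identified, for which N-terminal sequencing serves. Competition alone would also admit other ATP-binding proteins.

A sensible first estimate of each fragment's contribution is its competable signal added across fractions, with linear detection and correction for loading. After checking the total against undigested protein, set the docking priorities from all identified channel fragments.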